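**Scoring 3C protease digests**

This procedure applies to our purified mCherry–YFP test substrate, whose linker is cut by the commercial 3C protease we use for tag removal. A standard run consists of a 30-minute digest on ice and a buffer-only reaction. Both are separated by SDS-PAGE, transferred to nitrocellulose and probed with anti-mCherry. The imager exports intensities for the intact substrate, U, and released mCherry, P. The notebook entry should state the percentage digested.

1. Record P/(P + U) as "signal share" only. Released mCherry can be badly under-detected, so even a tidy blot may understate digestion severalfold.

2. Probe a duplicate blot with anti-GFP and calculate its ratio. Every cut produces both fragments, so a discrepancy indicates detection bias. Our fragments are similar in size and could be lost together, so continue even if the ratios match.

3. Include equal amounts of exhaustively digested and untouched substrate on each membrane. Calculate k = P(exhaustive)/U(untouched) and report 100 × P/(P + kU). This is the key correction, because it puts both bands on the same molar scale.

4. Compare the result with 100 × [1 − U(digest)/U(buffer)] at equal loading. This avoids detecting the product, although it is noisy for slight digestion and includes nonspecific breakdown.

5. Read FRET before adding sample buffer, taking untouched substrate as 0% digested and the exhaustive digest as 100%. This check is independent of transfer.

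6. Remeasure k when antibodies or transfer conditions change, because the bias's cause and generality remain uncertain. When k is near 1, the plain ratio suffices.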